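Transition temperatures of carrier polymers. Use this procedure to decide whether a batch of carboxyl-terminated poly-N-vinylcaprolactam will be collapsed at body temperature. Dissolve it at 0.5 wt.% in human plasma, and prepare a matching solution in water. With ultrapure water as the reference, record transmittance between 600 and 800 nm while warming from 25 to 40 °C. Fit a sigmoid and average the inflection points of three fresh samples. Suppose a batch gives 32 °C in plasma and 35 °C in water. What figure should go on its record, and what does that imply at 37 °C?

Poly-N-vinylcaprolactam is a hydrated coil when cool. On warming, its chains shed water, collapse and aggregate, so the solution scatters light and transmittance falls. The inflection point marks the cloud point, which depends on the medium as well as the polymer. Salts and proteins alter hydration and aggregation, so a value a few degrees lower in plasma is reasonable.

Plasma has some colour and turbidity that a water reference does not remove. However, it absorbs little at 600 to 800 nm, and its proteins do not appreciably denature by 40 °C. Its background is therefore nearly constant, changing the height of the curve without materially moving the inflection.

Record the transition as 32 °C in human plasma at 0.5 wt.%, with the standard deviation of the three samples, and list 35 °C in water for comparison. The plasma figure is the one relevant to the body. At 37 °C the batch is about 5 °C above its transition and will be collapsed under these conditions.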